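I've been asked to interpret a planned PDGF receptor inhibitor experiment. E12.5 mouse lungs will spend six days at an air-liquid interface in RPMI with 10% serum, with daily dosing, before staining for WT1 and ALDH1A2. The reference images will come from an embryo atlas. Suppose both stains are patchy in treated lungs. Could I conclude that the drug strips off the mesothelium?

The comparison changes two things at once, treatment and life outside the body. Where a label is known only from intact tissue, its disappearance elsewhere may reflect altered expression with no loss of cells. So I could be blaming the inhibitor for something that untreated explants also show.

Agreement between the stains wouldn't rescue me. Both WT1 and ALDH1A2 are unfaithful in control lungs cultured like this, although markers such as ACTA2 and EMCN hold. The cause is unknown, as is the fate of the mesothelial cells.

I'll ask for day-six vehicle controls and uncultured E14.5 sections in the same staining run. Unless independent vehicle controls give a reproducible outline, I'll write "mesothelium not assessable" and attribute no patchiness to the drug. To pursue cell loss, I'd need uncultured lungs or a validated lineage label.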